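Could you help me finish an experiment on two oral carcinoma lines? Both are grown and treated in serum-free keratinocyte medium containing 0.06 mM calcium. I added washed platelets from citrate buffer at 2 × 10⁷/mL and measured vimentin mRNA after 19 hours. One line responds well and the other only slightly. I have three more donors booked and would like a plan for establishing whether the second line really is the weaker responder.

Your present setup is suitable. Medium becomes a concern when washed platelets enter something like DMEM, whose roughly 1.8 mM calcium probably lets them activate before reaching the cells. Titrating EGTA can help there. Your medium contains a thirtieth as much, and citrate carried over with the platelets will bind some of that. There is no calcium excess to correct, and millimolar EGTA would risk detaching your cells. Proceed with an ordinary comparison.

1. Grow both lines to confluence in 24-well plates, with replicate wells for buffer, platelets and 20 ng/mL TGF-β.

2. Keep each donor's washed platelets at room temperature at 2–4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA. Use each preparation on both lines on the same day.

3. Feed each well about 220 µL of your usual medium. Add platelets to 2 × 10⁷/mL, and give the buffer and TGF-β wells an equal volume of platelet buffer.

4. At 19 hours, check attachment, wash away the platelets and isolate RNA.

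5. Normalize vimentin to a stable reference gene and calculate induction relative to each line's buffer wells. Compare log fold changes within donors, treating donors as the independent replicates.

6. Examine untreated expression side by side. A line already rich in vimentin can show a small fold rise while ending at a high level. Persistent E-cadherin does not rule out a response.

7. Use the TGF-β wells to see whether each line can induce vimentin at all. To test whether platelets use that pathway, include wells pretreated for 30 minutes with 5 µM SB431542, alongside vehicle controls.

If the gap recurs across donors and the baselines are comparable, report the second line as less responsive to platelets under these culture conditions.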